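How much happens during the steps that nobody counts as reactions? Today's reading offers two examples.

A compound left for weeks to crystallise from watery ethanol can emerge with a carboxylic acid where its trifluoromethyl group used to be. Evidence is sparse and the route unknown, but someone trusting the flask's label could fit the wrong molecule to the X-ray data.

In plasma, a delicate metabolite of a radiolabelled drug can disappear during a long workup. It probably becomes another labelled product, so recovery of radioactivity still looks reassuring. In both cases, the substance measured may no longer be the one that went in. Now for my own job.

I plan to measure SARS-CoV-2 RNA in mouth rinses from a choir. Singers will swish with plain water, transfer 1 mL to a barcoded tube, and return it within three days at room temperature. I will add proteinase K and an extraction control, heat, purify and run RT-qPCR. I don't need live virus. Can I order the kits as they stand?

I too have an uncounted incubation, during which active ingredients can use up the original material. The return trip is my crystallisation flask, and oral RNases are my suspects. My extraction control, added afterwards, would reassure me as falsely as the recovered radioactivity. I could undercount infected singers, and unlike those chemists, I would have no product to notice.

With nasal samples, the remedy is to have proteinase K waiting in the collection water. It stays active there for over two weeks on the bench, and seems to hold viral RNA for three days, probably by destroying RNases. Mouth rinses may behave differently, so I'll pilot prefilled tubes giving 0.4 mg/mL after sample addition. I'll hold weakly spiked rinses for zero, one and three days, alongside tubes dosed afterwards, then heat them closed for 30 minutes each at 37°C and 75°C, still treating them as infectious. If the prefilled series shows no drift in quantification cycle, I'll order the kits that way.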